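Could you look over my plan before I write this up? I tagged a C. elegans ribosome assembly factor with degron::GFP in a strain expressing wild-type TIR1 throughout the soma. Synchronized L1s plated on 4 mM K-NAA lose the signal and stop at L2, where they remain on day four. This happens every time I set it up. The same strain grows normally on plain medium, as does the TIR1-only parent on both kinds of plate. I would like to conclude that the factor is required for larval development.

An auxin depletion phenotype can depend on which auxin is used, so that a strain develops on one and arrests on another even though GFP disappears on both. This becomes a problem when worms look normal or only mildly affected and someone concludes that the protein is unnecessary. Such results need separate tests on IAA and K-NAA at 4 mM.

Your animals arrest reproducibly, so you have no negative to question. Arrest on either auxin with healthy controls indicates a requirement, and even normal growth on IAA would not cancel it. The healthy parent argues against K-NAA toxicity, the plain plates show that the tagged strain can develop without treatment, and following the larvae to day four separates arrest from delay.

Go ahead and write it up. Give the percentage arrested, the stage, and the number scored for every condition and repeat, and show the GFP loss. State that the factor is required for larval development. Describe the phenotype as "L2 arrest on 4 mM K-NAA," since the exact stopping point belongs to those conditions.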